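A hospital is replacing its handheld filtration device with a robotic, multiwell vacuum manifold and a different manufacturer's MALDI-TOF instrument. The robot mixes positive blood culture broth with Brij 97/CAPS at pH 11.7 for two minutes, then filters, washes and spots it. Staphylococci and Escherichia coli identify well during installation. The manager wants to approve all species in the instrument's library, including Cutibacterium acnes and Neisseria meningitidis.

**Does installation success justify approval?**

No. The robot uses chemistry that reportedly lyses C. acnes, and often meningococci, so they are lost during filtration. Library coverage cannot replace missing cells.

**Can staphylococci represent other thick-walled bacteria?**

They cannot, because C. acnes can fail despite its thick wall.

**What should decide approval?**

Local testing should, since laboratories report conflicting outcomes. Run each target through the robot from seeded blood bottles, with an E. coli control, and confirm that its colonies identify. Use untreated subcultures for species that repeatedly fail.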